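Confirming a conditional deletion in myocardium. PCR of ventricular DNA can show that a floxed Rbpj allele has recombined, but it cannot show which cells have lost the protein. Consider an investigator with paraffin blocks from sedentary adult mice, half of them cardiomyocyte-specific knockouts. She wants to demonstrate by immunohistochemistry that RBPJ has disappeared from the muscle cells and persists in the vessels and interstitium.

Resting adult heart contains RBPJ but has little Notch activity. Clone T6709, whose staining correlates with that activity, therefore leaves normal and deleted myocardium almost equally blank. To demonstrate presence or loss, stain with a total-RBPJ antibody such as rabbit monoclonal D10A4, beginning at 1:300 after heat retrieval at pH 9. Accept deletion when cardiomyocyte nuclei stain in controls and lose their signal in knockouts while surrounding cells retain it. Since laboratories have not uniformly found this clone difference, verify it on serial sections of normal heart.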